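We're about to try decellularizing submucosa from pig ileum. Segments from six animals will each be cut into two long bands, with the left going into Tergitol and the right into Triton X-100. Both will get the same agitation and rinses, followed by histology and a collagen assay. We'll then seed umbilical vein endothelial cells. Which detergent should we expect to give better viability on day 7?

Before predicting, I notice that your two groups come from two different places. When the kind of material sampled changes between groups, its own behaviour can enlarge, cancel or overturn the real effect. Fly researchers face this with slow-growing Minute cells, which occupy more of the developing wing in females, so that a female-rich sample resembles a successful rescue.

Side of the gut could do to your comparison what sex does to theirs. In the jejunum, submucosa has a smooth region beside a wrinkled one. On limited evidence, Tergitol does better within each, but smooth tissue adds roughly 40 points of viability, which exceeds the detergent effect. Histology and collagen miss the difference. If ileum is similar, which is only a suspicion, the detergent given the smoother band will probably win, whichever it is.

To get an answer about detergents, inspect and photograph the sheets after stripping the serosa. Separate any visible regions, or otherwise keep left and right labelled, and randomly share each between both detergents. At day 7, compare regions under one detergent to test the suspicion, then compare detergents within each region, pig by pig.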